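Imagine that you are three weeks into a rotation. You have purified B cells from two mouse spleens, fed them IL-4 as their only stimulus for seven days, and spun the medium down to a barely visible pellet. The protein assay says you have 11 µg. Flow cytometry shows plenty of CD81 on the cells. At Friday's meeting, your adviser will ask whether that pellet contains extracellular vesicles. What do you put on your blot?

Many of you will say CD81, but flow cytometry described the cells, and you are blotting what they released. Under IL-4 alone, the tetraspanin you can count on is CD9. CD81 and CD63 may both be invisible even when vesicles are there. Had you used LPS, CD81 would be strong, and with LPS plus IL-4, CD63 would be too. The stimulus chooses the antibody.

So try anti-mouse CD9 on a pilot preparation, then load 10 µg without reducing agent. Beside it, put cell lysate and cell-free medium spun the same way, because serum can carry CD9. Stain with Ponceau and cut at about 50 kDa. Probe the bottom for CD9, around 22–27 kDa, and the top for calnexin, our debris marker, around 90.

On Friday, say yes if CD9 clearly exceeds the medium lane and calnexin appears only in the lysate. If there is no CD9, check a known positive first. And because this rule has only modest, qualitative backing, compare all three markers whenever you change the culture system.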